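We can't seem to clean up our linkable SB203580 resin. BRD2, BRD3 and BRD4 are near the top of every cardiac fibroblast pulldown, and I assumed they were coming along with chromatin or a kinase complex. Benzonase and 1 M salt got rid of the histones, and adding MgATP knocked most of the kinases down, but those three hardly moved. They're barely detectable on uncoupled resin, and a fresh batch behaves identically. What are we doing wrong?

Probably nothing. BRD2, BRD3 and BRD4 are most likely binding your ligand directly, since SB203580 and related p38 inhibitors can occupy the acetyl-lysine pockets of BET bromodomains. That explains why they survive Benzonase, salt and MgATP but ignore uncoupled resin. BRD4 can come along with CDK9 and cyclin T, but BRD2 and BRD3 lack the motif for that, so seeing all three favours direct binding.

To confirm, preincubate lysate for 45 minutes with 1 to 10 µM (+)-JQ1, using inactive (-)-JQ1 and DMSO as controls. The BETs should drop while p38 stays. Also compete with free SB203580, up to about 100 µM, though this alone shows only specificity, because partners leave with their kinases. If only JQ1 works, the linker or high ligand density may be strengthening the binding.

If you just want kinases, leave JQ1 in the lysate. If you're interpreting a fibroblast phenotype, keep the BETs as candidate targets, because BET inhibition is itself antifibrotic, and compare JQ1 with a structurally unrelated p38 inhibitor in cells.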